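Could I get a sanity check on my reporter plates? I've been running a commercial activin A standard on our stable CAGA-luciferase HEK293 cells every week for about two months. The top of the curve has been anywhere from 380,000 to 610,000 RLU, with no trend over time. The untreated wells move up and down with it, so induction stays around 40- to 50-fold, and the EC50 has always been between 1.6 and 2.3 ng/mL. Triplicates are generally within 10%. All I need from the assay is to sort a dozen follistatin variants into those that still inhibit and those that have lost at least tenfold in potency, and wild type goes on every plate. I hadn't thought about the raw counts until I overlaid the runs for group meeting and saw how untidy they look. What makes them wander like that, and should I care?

Your assay is behaving well, and you don't need to worry about the raw counts. A 1.6-fold spread over two months is ordinary for luciferase. The steady fold induction, tight triplicates and EC50 of 1.6 to 2.3 ng/mL show that the cells are responding consistently, with plenty of precision to detect a tenfold loss.

Because the untreated and top wells move together, something is scaling the whole plate. The likeliest contributor is cell number at the time of reading, followed by the age and temperature of the substrate, and then lysis and the delay before reading. These largely cancel within a plate, so I wouldn't spend time tracking them down. Just keep seeding consistently and let the plate and reagent reach room temperature.

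For the variants, I'd fix activin A near its EC70 to EC80, probably around 4 to 6 ng/mL, and preincubate it with follistatin for 30 to 60 minutes. Use eight to ten threefold dilutions, reaching at least 100 times the wild-type IC50, with activin-only and untreated wells on each plate. Report each IC50 relative to wild type on that plate, run the set on two separate days, and give anything near the cutoff a third run. If a variant never reaches half inhibition, report its loss as a lower limit.

Keep the activin dose the same throughout. Follistatin binds so tightly that the wild-type IC50 largely reflects how much activin there is to neutralize, so a variant can lose some affinity and still look normal. That is fine for sorting them by inhibition.

For group meeting, set each run's untreated wells to 0% and its fitted top to 100%, and the curves should nearly superimpose. I'd only thaw fresh cells or replace the standard if induction began falling steadily or the EC50 moved more than about twofold outside its usual range.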